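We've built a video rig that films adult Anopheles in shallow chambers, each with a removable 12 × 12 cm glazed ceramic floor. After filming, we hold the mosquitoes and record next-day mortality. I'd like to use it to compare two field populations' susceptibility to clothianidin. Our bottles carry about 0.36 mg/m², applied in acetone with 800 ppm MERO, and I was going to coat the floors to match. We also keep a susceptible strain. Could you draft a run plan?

Equal doses per area do not give equal kill in bottles and on tiles when an insecticide needs MERO. Your floors are effectively tiles, where such compounds can be around 10–200 times less potent. With your proposed coating, nearly all the susceptible strain might survive, so calibrate before filming field mosquitoes.

1. Standardise the coating. Dose in mg/m² is concentration in mg/ml multiplied by volume in ml, divided by area in m². Applying 0.72 ml to your 0.0144 m² floor makes the dose 50 times the concentration.

2. Decide on MERO before anything is titrated. Try 2000 ppm, checking survival in chambers treated with diluent alone. Moving up from 800 ppm can strengthen clothianidin by tens of times on tiles, against a few times in bottles. Even then, expect your bottle dose to be too low.

3. Find the range with the susceptible strain, using 500, 100, 20, 4, 0.8, 0.16, 0.032 and 0.0064 mg/m². Dry floors for an hour, film for 30 minutes and count deaths at 24 hours. The midpoint may lie near 1 mg/m², although the evidence is slender and your own curve must decide.

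4. Test closer doses across the transition. Repeat with independently prepared floors and make sure mortality levels off near 100%, because performance can vary between coatings.

5. Estimate the dose killing 99.9% and double it for provisional screening. Divide by 50 to get your working concentration, then leave MERO, volume and timings unchanged.

6. Run both field populations and the susceptible strain in chambers and standard bottles. Susceptible survivors in either format point to an assay problem, and dosing insects topically helps show whether delivery is responsible. Your chamber dose is unvalidated, so any formal claim of resistance should come from the standard assay.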